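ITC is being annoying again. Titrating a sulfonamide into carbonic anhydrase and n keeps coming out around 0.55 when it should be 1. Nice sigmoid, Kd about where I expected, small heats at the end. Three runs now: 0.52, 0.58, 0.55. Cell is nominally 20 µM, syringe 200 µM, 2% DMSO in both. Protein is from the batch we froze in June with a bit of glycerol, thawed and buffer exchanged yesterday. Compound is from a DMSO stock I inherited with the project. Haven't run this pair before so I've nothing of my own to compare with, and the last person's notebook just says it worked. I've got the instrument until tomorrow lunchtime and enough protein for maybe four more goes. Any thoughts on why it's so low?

Most likely the cell holds about 11 µM of binding-competent protein rather than 20. A clean, reproducible sigmoid with low n usually means a concentration error. I'd check these in order:

- The protein concentration may be overestimated. Spin it and remeasure A280 against the exchange buffer. Carbonic anhydrase II reads about 1.8 at 1 mg/mL, so a NanoDrop left on 1 Abs = 1 mg/mL would give almost exactly your n.
- Some protein may be inactive through storage damage or zinc loss, especially if it met EDTA. Gel filtration removes aggregates, while zinc loss calls for adding a slight excess of zinc and exchanging again.
- The compound stock may be about 1.8 times stronger than labelled, so remake it from powder if you can. Degraded or precipitated compound would push n up.

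If the A280 doesn't explain it, spend one run on freshly weighed acetazolamide with the same protein and matched DMSO. An n near 0.55 implicates the protein, while an n near 1 implicates your inherited stock. Use two runs for the corrected setup, keep one spare, and do a compound-into-buffer blank, which costs no protein.

If the protein is at fault, your existing Kd and ΔH should stand, because they depend mainly on the syringe concentration. If it's the compound, refit all three runs with the corrected value.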